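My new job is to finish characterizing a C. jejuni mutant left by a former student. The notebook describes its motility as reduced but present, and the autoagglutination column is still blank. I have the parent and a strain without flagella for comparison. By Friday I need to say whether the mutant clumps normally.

Residual swimming means any flagellar defect is probably partial, so my suspension medium could decide the answer. PBS or plain broth might make it look normal. I will stand cells at OD600 1.0 in Mueller-Hinton broth plus 0.002% Tween-20 at room temperature, then compare the percentage drop in the top layer's OD at 24 hours, before a slow mutant catches up. Since the recipe has little validation, I will run the other two media beside it. Matching the parent in one liquid will not establish normal flagella.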